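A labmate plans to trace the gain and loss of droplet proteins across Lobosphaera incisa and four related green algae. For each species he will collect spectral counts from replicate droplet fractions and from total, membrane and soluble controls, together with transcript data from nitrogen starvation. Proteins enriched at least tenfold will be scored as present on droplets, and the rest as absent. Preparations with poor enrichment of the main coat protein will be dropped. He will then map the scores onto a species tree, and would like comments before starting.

These data arise by floating droplets out of a homogenate and counting the spectra assigned to each protein in each fraction. A ratio therefore compares a protein's share of two mixtures, which is not the same as observing its location.

In L. incisa, the major droplet protein is abundant in the droplet fraction but essentially unenriched, conceivably because contaminants reduce its share there while shed protein or unrecovered droplets increase it in the controls. Its fusion goes to droplets in tobacco pollen tubes, and other droplet proteins are clearly enriched. The plan would either drop a usable preparation or score this protein as absent, which could put a false loss on the tree. Its relatives may or may not behave alike, so each species needs its own assessment.

1. Check whether other expected droplet proteins are enriched and chloroplast and cytosolic markers depleted. Where only the coat protein is flat, keep the preparation and calibrate nothing against it. Where nothing separates, repeat the isolation.

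2. Retain proteins with at least two peptides that occur in every droplet replicate. One serviceable scheme then admits those meeting any single condition: the top 10% by length-normalized counts, over tenfold enrichment against any control, detection only in droplets, over fivefold induction on starvation, or lipid-related homology. The essential change is that abundance suffices. Neither induction nor a predicted hydrophobic anchor should be required, as droplet proteins can lack either.

3. A sensible opening allocation gives most constructs to abundant proteins that are enriched or coat-like, and a few to those with abundance alone. The latter can fail, as can scarce proteins with impressive ratios.

4. Image fluorescent fusions against a neutral lipid stain. A foreign host might target them differently, so confirm in the native alga any result on which an inferred gain or loss depends.

He should score flat, abundant, coat-like proteins as unresolved, and test them before mapping any losses.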